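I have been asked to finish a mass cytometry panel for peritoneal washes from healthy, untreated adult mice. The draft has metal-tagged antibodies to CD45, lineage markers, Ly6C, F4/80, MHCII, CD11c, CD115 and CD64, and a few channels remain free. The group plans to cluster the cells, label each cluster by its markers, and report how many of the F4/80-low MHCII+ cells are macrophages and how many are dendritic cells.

Labeling every CD115+ cluster as macrophages would misassign dendritic cells, because the CD115+ CD11c+ subset contains both lineages on any instrument. CD64 cannot resolve it, and CD206 does so only partly. I will give a free channel to RELMα, stain after fixation and permeabilization, and set its threshold with a metal-minus-one control. Within each mouse's F4/80-low MHCII+ double-positive cells, I will count RELMα+ events as macrophages and RELMα− events as dendritic cells. The latter identity is inferred from limited evidence, so testing Flt3L dependence would be a useful check.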